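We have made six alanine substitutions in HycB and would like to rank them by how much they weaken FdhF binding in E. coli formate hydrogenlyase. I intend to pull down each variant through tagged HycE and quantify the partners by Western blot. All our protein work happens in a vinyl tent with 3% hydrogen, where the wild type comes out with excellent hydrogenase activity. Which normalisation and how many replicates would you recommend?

The ranking needs a wild type that still carries FdhF, and your tent is unlikely to supply one. Under hydrogen, the complex stays active while shedding nearly all of that subunit. Every variant could then look equally defective, however often you repeated it.

Keep the cultures fermentative, but break the cells and run every purification step in air. Use 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT, with 0.5% LMNG for extraction and 0.005% afterwards. Follow nickel capture with gel filtration, taking the earlier main species.

Start with wild type alone, since this behaviour is known from only one laboratory. Confirm co-eluting FdhF by mass spectrometry and check that its substoichiometric signal lies well above background.

Then process at least three independent cultures per variant, with matched timing and a parallel wild type. Divide each FdhF/HycE signal ratio by the wild-type ratio, and check FdhF expression and HycB incorporation. Expect poor hydrogenase activity, because air damages the [NiFe] site. Your ranking will describe retention in the air-exposed complex.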